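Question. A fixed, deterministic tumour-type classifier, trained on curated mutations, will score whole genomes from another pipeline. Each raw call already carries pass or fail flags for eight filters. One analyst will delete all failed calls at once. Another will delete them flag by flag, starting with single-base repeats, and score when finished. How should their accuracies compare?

Model answer. Run-to-run variation can be dismissed, because the model is deterministic.

Removing errors one kind at a time does invite the question of whether some kinds matter more. An error that recurs in one context can outweigh all the others, probably because it pushes every sample the same way. In mutation classifiers, one such artefact can account for about four-fifths of the accuracy lost on unfiltered calls. The second analyst's first deletion might therefore do most of the good.

That would show only if partly cleaned files were scored, however. The flags are already assigned, so both analysts finish with exactly the same calls. Their accuracies will be identical, and they can filter in whichever order is convenient.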